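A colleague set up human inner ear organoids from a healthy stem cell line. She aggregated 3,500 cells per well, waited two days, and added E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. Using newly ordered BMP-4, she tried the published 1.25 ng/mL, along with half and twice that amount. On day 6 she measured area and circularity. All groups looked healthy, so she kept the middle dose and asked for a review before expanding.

These observations do not yet establish a dose. The largest weakness is the narrow range around someone else's number. A concentration generally travels well between healthy lines when the BMP-4 lot stays fixed, but other preparations reportedly require as much as sixteen times more. Although that estimate lacks supporting data, all three of her doses could be too low.

Her readout would not reveal this. Size and roundness are unreliable guides across lines, and by day 6 the informative feature, the outer epithelium, is often obscured. She should repeat the setup and select for a layer about 36 µm thick on day 3.

1. Keep the other conditions fixed and apply 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL on day 0.
2. On day 3, capture roughly ten aggregates from each group by brightfield or phase contrast.
3. Take three thickness readings around each aggregate. Calculate its average, followed by the group average.
4. Adopt the concentration that comes closest to 36 µm. Successful conditions scatter with a standard deviation near 6 µm, making 30 to 42 µm a practical but unvalidated window.
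5. If necessary, refine the dose, remembering that BMP-4 thins the layer. Add more at 50 µm and use less at 25 µm.
6. Test for CDH1, TFAP2A, SOX10, SOX2 and SIX1 in vesicles around day 21, and for MYO7A-positive hair cells from about day 65. Appearance is insufficient, since older cultures also form ependymal vesicles, which have TTR but no SOX10.

The target has not worked equally well in every lab, so expansion should await her own day 21 stains. Even a good induction will contain mostly non-otic cells.

She should keep the concentrate in single-use tubes at −80°C, renew it every six months, and include the thickness target whenever she shares her dose and lot.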